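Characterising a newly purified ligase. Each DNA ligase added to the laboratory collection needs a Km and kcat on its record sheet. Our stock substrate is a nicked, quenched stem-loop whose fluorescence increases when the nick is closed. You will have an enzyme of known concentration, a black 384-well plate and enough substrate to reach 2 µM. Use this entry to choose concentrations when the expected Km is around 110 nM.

1. Place eight concentrations between 10 and 225 nM, even though this reaches only twice Km. More concentrated beacon can respond late and understate rates.
2. Probe 300, 600 and 1,200 nM separately, because the suggested ceiling of 300 nM has little supporting evidence.
3. Fit only concentrations safely below any lag or downturn, since distorted points pull Km and kcat down.
4. Verify downturns on a urea gel with labelled, quencher-free substrate. Consider inhibition only if the amount ligated per minute also drops, because the beacon alone can mimic it.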